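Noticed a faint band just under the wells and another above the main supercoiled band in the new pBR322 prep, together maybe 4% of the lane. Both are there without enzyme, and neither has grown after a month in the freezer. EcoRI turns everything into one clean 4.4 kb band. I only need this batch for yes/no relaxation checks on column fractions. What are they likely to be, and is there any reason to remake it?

They're most likely other forms of pBR322 itself, and there's no reason to remake it. EcoRI cuts once per plasmid unit, so collapsing to a single 4.4 kb band is just what you'd expect.

- The band above the supercoiled one is probably nicked circle or supercoiled dimer, which can run close together.
- The band under the wells is probably larger multimers or catenated plasmid.

At 4%, and stable in storage, neither will confuse a yes/no assay. Run a no-enzyme lane on each gel and score loss of the supercoiled band, since relaxed product can overlap the nicked band. Run without ethidium and stain afterwards, because relaxed closed circles can run close to supercoiled DNA when it's in the gel.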